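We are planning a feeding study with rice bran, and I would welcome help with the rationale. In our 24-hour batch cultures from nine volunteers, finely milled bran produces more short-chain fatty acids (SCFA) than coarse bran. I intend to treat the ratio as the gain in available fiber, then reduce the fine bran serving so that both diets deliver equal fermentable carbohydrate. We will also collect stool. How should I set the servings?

Hold off on using that ratio, because it may overstate available fiber and leave the fine serving too small. Particles can modestly stimulate SCFA production without being consumed. Fine ones do so most, even after 24 hours with glucose at 5%. Other groups' findings vary, so check with your volunteers' communities.

1. Set up washed inert beads in both bran sizes, at several masses covering 0 to 500 mg per 2 mL.
2. Most importantly, supply identical sugar at every mass, including zero, or hunger will hide the response. Use 5% glucose, plus a series tuned to your bran's yield.
3. Inoculate at 1%, incubate anaerobically for 24 hours at 37°C, and fit SCFA ~ bead size + bead mass + (1 | volunteer).
4. At similar surface area, subtract the beads' fine-minus-coarse gap from the fine bran yield and recalculate your ratio.

This matching has not been validated, so treat the two ratios as a rough range for pilot servings. Do not verify them against stool SCFA. In stool, smaller particles accompany lower concentrations, probably because slow transit increases both breakdown and absorption.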